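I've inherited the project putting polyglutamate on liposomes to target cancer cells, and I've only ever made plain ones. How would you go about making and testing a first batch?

I'd start by adsorbing polyglutamate onto anionic liposomes over a layer of poly-L-arginine, which needs no conjugation chemistry and can raise cell binding. Check the old notebooks first, though, in case the project uses a polyglutamate lipid, typically post-inserted for 30 to 60 minutes at 60°C. Dense end-anchored chains can lower binding below that of uncoated liposomes, probably by forming a PEG-like brush. This may vary with cell line, so test any grafted version beside the layered one before committing to it.

- Make DSPC, cholesterol and DSPG liposomes at roughly equal molar ratios with 0.2 mol% fluorescent lipid. Extrude to 100 nm at 65°C and keep some uncoated.

- Add the liposomes rapidly to polyarginine in low-salt buffer while mixing. Test about 0.1 to 1 mg polymer per mg lipid on small aliquots, and choose the lowest ratio where zeta potential plateaus.

- Remove free polymer by tangential flow filtration, then repeat with polyglutamate. Avoid pelleting, which encourages aggregation.

- Check each step by DLS and zeta potential. Aim for a swing to above +30 mV and back below −30 mV, with a final size under about 150 nm and PDI below 0.2. Clumping usually means too little polymer or slow mixing.

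For testing, confirm stability in serum medium, then give cancer cells and a noncancerous line about 5 to 50 µg/mL lipid for 4 and 24 hours and read by flow cytometry. Include uncoated liposomes at matched fluorescence, since DSPG alone can give substantial uptake. Confocal imaging will show whether they sit on the surface or go inside.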